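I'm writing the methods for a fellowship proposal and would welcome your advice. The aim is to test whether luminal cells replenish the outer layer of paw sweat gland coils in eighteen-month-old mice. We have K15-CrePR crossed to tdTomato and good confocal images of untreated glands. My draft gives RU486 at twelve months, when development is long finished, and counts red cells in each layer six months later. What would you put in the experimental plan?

Your draft could show apparent replenishment where none exists. K15 specificity seems to widen with maturity, so adult dosing, however brief, is likely to label long-lived myoepithelial cells in the outer layer directly. Label pups and budget for a longer chase.

1. After a dose pilot, administer RU486 daily from postnatal day 5 to day 9, then stop permanently.
2. Image a subset at day 22, using K8 and p63 to distinguish the layers.
3. Compute each animal's red myoepithelial count divided by its total red coil count. Require almost zero, plus luminal labeling well above vehicle. Your fallbacks are a reduced early dose or another validated driver.
4. Harvest littermates at twelve and eighteen months, with age-matched vehicle litters housed apart.
5. Assess coil, duct and epidermis separately against baseline. Only outer-layer labeling beyond initial contamination and leak supports replenishment.

State that findings differ between labs and that tdTomato may expose recombination that weaker reporters miss. Test the age effect yourself with a small adult-induced tdTomato group, which should show both layers labeled.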